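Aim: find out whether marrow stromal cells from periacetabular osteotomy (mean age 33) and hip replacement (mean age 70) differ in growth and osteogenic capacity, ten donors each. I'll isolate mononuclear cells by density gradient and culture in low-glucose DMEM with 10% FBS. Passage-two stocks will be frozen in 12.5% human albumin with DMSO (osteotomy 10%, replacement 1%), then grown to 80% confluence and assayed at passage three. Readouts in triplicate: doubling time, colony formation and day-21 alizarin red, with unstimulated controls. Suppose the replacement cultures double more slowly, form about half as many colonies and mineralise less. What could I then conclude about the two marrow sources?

Let's draw the two groups side by side and mark where their handling differs. They share the gradient, medium and passage number, but we freeze the osteotomy cells in 10% DMSO and the replacement cells in 1%. Every older donor therefore gets one freezing treatment and every younger donor gets the other.

Is that difference large enough to matter? DMSO enters cells and limits ice damage and salt concentration during freezing, and stromal cells are normally given about 5 to 10%. Albumin helps outside the cell but cannot replace it. At 1%, we should expect substantially poorer survival and attachment.

We might hope that growing to 80% confluence erases the injury, and it will remove dead cells and allow some recovery. But if, for illustration, only a quarter to a tenth as many cells reattach, they need two to three extra doublings to get there. At passage three we would then be comparing a stressed, selected, further-expanded population with a well-preserved one. That could plausibly slow growth, halve colony formation and reduce alizarin red, which also depends on cell number. Unstimulated controls only give us background mineralisation, so they cannot correct for it.

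A real biological difference is plausible too, and would point the same way. Even with matched freezing, though, age travels with joint disease and possibly sampling site, so we would be comparing clinical sources without isolating age.

We could conclude only that replacement cells frozen in 1% DMSO performed worse than osteotomy cells frozen in 10%. We couldn't say how much, if any, of the gap belongs to the marrow source. We should freeze both in 10% DMSO and record post-thaw recovery and cumulative doublings, or assay both unfrozen. If the stocks already exist, splitting fresh cultures between the two concentrations would gauge the damage, but the source comparison still needs identically handled cells.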